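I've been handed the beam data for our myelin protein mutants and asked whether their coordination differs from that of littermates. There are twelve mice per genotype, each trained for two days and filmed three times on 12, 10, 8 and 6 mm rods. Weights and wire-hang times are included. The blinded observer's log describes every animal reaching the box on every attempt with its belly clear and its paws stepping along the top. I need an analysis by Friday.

Crossing times can conceal poor coordination when some mice crawl about as quickly as others walk. That is why trials need sorting into walks, crawls and failures before the numbers are interpreted. Here the log has already settled it. Belly clear and paws on top is walking, and it describes every attempt, even at 6 mm. Walking success is complete in both groups, so I can go ahead with the ordinary comparison of times and slips.

First, I'll keep the files coded and time each run over the same central 70 cm, which leaves out hesitation at either end. I'll count hindlimb slips over that stretch, using one definition throughout.

Second, I'll average the three runs for each mouse on each rod. My sample size is twelve per genotype, because repeated runs by one animal aren't independent.

Third, I'll analyze time with genotype and diameter as factors and diameter repeated within mouse. Slips get the same design, using a count model on the totals if they are sparse. For comparisons at individual diameters, I'll use 0.05/4, or 0.0125.

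Fourth, I'll plot every rod with effect sizes and confidence intervals. Labs disagree about which widths reveal deficits, so I need to check both the intermediate ones and the narrowest in this line. I'll also see whether controls found the thinner rods harder, since an easy test would make a negative result weak.

Fifth, if the mutants are slower or slip more, I'll examine whether weight or wire-hang performance accounts for it, and suggest a horizontal ladder test for confirmation.

If both measures are similar on suitably demanding rods, I'll write that we detected no impairment. Either way, one sentence stating that all trials were walked covers crossing style, and Friday's figure will show times and slips.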